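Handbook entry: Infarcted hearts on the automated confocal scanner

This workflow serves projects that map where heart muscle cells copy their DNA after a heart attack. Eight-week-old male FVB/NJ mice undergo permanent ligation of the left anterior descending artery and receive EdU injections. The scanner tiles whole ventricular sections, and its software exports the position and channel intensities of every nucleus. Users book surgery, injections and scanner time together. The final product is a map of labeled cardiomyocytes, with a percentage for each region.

1. **Book the injections for days 12–15 after surgery.** Give 200 µg EdU intraperitoneally each day and collect hearts on day 17. Cardiomyocyte DNA synthesis peaks around then, well after the early burst of interstitial proliferation. Each dose labels only briefly, so a first-week schedule captures about a tenth as much or less. No scanner can recover nuclei that were never labeled.

2. **Pilot any change of model.** The timing rests on limited evidence. For another strain, sex, age, injury or treatment, stagger four-day windows over three weeks, holding the dose and delay to harvest constant.

3. **Cut five sections, 500 µm apart, starting at the ligature.** This spreads the sample through the injury.

4. **Hybridize a Tnnt2 intronic RNAscope probe, then develop the EdU.** Use 20 probe pairs if possible. The signal identifies the nucleus itself, whereas cytoplasmic stains let software assign neighboring interstitial nuclei to muscle.

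5. **Outline the border and infarct separately.** For each, calculate 100 × double-positive nuclei / all probe-positive nuclei. Do not mask out the scar, because its surviving cardiomyocytes reach about 2% labeling, against about 0.5% at the border.

6. **Scan roughly 5,500 border and 1,300 infarct cardiomyocyte nuclei.** With k positives, relative counting error is about 1/√k, so these totals give around 20%. Mice are the replicates, since tiles from one heart are not independent.

7. **Inspect the controls.** Sham and remote cardiomyocytes should be almost unlabeled. Positive interstitial cells confirm delivery, so if they are the only labeled cells near the injury, review the timing.

8. **Report the map as DNA synthesis.** EdU does not establish division. To look for mitosis, co-stain for phospho-histone H3 and require condensed chromosomes, since scattered foci may mean only late G2.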